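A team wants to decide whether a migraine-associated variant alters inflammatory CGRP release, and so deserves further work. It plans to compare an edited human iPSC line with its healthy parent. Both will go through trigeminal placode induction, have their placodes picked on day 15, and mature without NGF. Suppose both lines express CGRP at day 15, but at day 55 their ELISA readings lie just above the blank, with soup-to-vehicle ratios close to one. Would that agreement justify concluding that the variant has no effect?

The telling detail is that even the healthy parent barely releases CGRP after its placodes have been picked. To see why this undermines the comparison, write a well's reading as

Y = b + N × f × r.

Here b is assay background, N is the number of neurons, f is the fraction expressing CGRP, and r is the concentration each expressing neuron contributes during collection. The soup-to-vehicle ratio is then

R = (b + N × f × r_soup) / (b + N × f × r_vehicle).

When N × f × r is much larger than b, R approaches r_soup/r_vehicle, the response the team wants to compare. As f approaches zero, R approaches b/b, which is one for any genotype. Subtracting the blank only leaves a ratio of two noisy, tiny numbers.

Picking makes f small. In these cultures, CGRP expression largely disappears soon after placodes leave the surrounding flat cells, however good it was at day 15. The reason for that dependence is unknown, and the argument does not require it. Treating both lines identically simply allows both to fall to the floor.

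To keep f high, repeat the differentiation and dissociate each entire day 15 culture with Accutase. Seed on Matrigel at 200,000 cells/cm². Maintain to at least day 55 with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.

Next, measure f and N by staining for CGRP and TUJ1. Do this in both genotypes, since the method is established in healthy lines under one protocol. Obtain Y after 24 hours of soup or vehicle with equal forskolin, and use four hours of 80 mM KCl to confirm releasable peptide. Subtract background and express release per neuron. If the parent still fails to respond, troubleshoot the induction and assay.

The team should treat the supposed agreement as uninformative, and judge the variant only in mixed cultures where the parent clearly responds.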